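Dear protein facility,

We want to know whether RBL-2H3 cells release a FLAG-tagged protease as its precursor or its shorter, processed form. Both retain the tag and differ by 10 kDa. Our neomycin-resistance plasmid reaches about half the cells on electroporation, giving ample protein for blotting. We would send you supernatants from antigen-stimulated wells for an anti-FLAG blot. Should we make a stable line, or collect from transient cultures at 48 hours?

Dear colleagues,

One would normally worry about processing removing the tag, but both your forms keep it.

You are pooling material from a partly modified population, and unmodified members can drown out an intervention by carrying on as normal. An implant can keep degrading in a mouse stripped of most neutrophils, possibly because the last few do the job. If you were measuring how your construct changed total degranulation, you would lose about half the effect. We would then suggest 0.6 mg/ml G418 over hours 24 to 48, which can raise transfectants to nearly 90%.

Your answer, however, lies in a band's position. Cells that make no tagged protein reduce its intensity, but dilution cannot change its size, and you have signal to spare. Please collect from unselected transient cultures at 48 hours and send the supernatants with your usual empty-vector control.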